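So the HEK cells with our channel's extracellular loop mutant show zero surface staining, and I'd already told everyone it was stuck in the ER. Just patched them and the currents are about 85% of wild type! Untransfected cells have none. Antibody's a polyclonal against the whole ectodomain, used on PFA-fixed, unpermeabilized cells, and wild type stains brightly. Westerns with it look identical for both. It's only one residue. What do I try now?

The mutant reaches the surface, since those currents rule out substantial ER retention. My best bet is lost antibody binding. Even a polyclonal can depend on one folded epitope on intact cells, while recognizing other, linear epitopes on Westerns.

- Stain live cells for 30 to 60 minutes at 4°C, then wash and fix, alongside wild type and untransfected cells. Restored signal implicates PFA, especially if you introduced a lysine.
- If that stays blank, use sulfo-NHS-SS-biotin (0.5 mg/mL, 30 minutes on ice), quench, pull down with streptavidin and blot, including a cytosolic control. Normal surface levels would point to an altered epitope.

For imaging, put the same extracellular HA tag in both constructs, away from that loop, and recheck currents. Meanwhile, tell everyone it makes functional surface channels.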